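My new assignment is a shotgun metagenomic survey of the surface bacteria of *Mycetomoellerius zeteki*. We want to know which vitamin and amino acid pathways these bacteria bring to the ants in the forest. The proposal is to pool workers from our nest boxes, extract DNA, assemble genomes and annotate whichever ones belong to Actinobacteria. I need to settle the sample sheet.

Even a perfect assembly won't tell me where on the ant a bacterium lived, or whether wild ants have it. Sampling has to establish both.

The nest boxes are my biggest concern. *Amycolatopsis* shows up again and again on captive workers' chest plates in this species. *Pseudonocardia* has appeared there too, although that amounts to a handful of ants. Neither is found on field workers' plates. They most likely arrive during captivity, but rare or gut-dwelling cells could also be expanding. Either way, I might annotate a surface community that forest ants don't have.

Grinding up wild workers would leave a second problem, because they can carry *Pseudonocardia* in the gut. Its close resemblance to other ants' cuticular symbionts would tempt me to mislabel it.

Here is what I need to do.

1. I'll preserve newly emerged workers and foragers as the nests are dug up.

2. I'll dissect plates and guts, pooling only within a tissue, age class and colony, and save the remaining cuticle.

3. I'll build separate libraries without culturing, which would skew abundances. Blanks will go through every stage, since plates yield so little DNA.

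4. I'll map each library to the assemblies to see which compartment supplies each genome. Empty plates could mean sparse cells or growth elsewhere, so I'll test the saved cuticle too.

5. For comparison, I'll use only published records sequenced from freshly collected field cuticles.

If we want to use captive material later, I'll first compare captive and field-preserved workers from the same few colonies, across plates, remaining cuticle and guts. *Pseudonocardia* matching in sequence, location and rough relative abundance would make those colonies a proxy for its presence and location.

I have no such comparison for our boxes, so the sample sheet will list dissected field workers.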